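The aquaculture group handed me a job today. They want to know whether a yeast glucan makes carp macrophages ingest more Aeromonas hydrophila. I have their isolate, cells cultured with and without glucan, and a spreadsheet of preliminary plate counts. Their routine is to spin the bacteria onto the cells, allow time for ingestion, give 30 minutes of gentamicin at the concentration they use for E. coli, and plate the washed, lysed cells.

What would those plates show with no macrophages at all? I need that answer first. If ingestion yields only 0.01% of input, killing 99.9% leaves ten outsiders for every insider. Rinsing misses the attached ones, which could bury a glucan effect.

I know Bordetella bronchiseptica can take roughly 1 mg/mL over this interval, ten times an ordinary E. coli dose. That is thinly documented and concerns another species, so it only suggests my range.

I'll give full, cell-free inocula 0.1, 0.25, 0.5, 1 or 2 mg/mL for 30 minutes, in our medium at the carp cells' temperature. Then I'll wash and plate every sample completely. I want the lowest dose that reliably leaves zero colonies, with input × surviving fraction well under any count I interpret.

The spin goes too, because Aeromonas can be cytotoxic and damaged cells let gentamicin in. If lactate dehydrogenase before lysis tops the uninfected wells, I'll lighten or shorten the infection. Finally, I'll stain internal and external bacteria differently, in case the higher dose is killing ingested ones.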